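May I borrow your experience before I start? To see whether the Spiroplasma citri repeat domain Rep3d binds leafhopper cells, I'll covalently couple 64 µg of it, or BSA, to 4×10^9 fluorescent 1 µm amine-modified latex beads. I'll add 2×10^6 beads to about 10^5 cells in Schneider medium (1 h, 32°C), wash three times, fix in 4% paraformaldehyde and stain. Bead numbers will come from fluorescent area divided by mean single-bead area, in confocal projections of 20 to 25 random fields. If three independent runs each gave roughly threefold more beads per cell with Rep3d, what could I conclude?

Let's start with what the microscope measures, which is the projected area of fluorescent latex left after washing. Beads on cells, inside cells, on bare substrate or stuck to other beads all contribute. If Rep3d had no particular affinity for the cells, we would expect background retention much like that with BSA, unless the coating changed something else.

Clumping is the obvious candidate. One attached bead could hold several passengers, and clusters settle faster than single 1 µm beads. To explain the whole result through passengers, though, Rep3d objects would have to average about three times as many beads as BSA objects, and probably more, because projection hides stacked beads. Faster settling would likewise need substantial clusters. We are offering only twenty beads per cell, so collisions during the hour should be infrequent, and clumps carried over from coupling would be conspicuous in images that resolve single beads. A hidden threefold artefact is unlikely. We can confirm that from the same images by checking that single beads are also enriched.

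Could the beads be sticking to the substrate instead? That would matter if much of the signal lay between cells, but the stain lets us see this and count only within cell outlines. Both preparations also share the same latex and coupling chemistry, with roughly enough protein offered for a monolayer, so BSA is a reasonable measure of background sticking.

We could therefore conclude that Rep3d coating is sufficient to increase wash-resistant bead association with these leafhopper cells about threefold over BSA, supporting a role as an adhesion domain. That count includes both attached and internalised beads. Because each bead carries many copies, it does not give a binding affinity, and showing a specific receptor or a requirement in intact Spiroplasma would take competition or blocking experiments.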